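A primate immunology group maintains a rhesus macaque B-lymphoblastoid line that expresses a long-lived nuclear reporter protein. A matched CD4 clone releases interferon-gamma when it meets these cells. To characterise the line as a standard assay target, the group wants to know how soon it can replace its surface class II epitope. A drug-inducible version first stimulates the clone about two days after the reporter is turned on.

**1. Is two days the replacement time?**

It need not be. Newly induced cells must build a protein pool, which class II samples slowly. Cells with an established pool may replace epitopes much sooner.

**2. How could replacement be observed directly?**

Erase existing recognition and follow its return. Suspend PBS-washed, presenting cells in 0.131 M citric acid with 0.066 M Na2HPO4 (pH 3.1) for 20 minutes on ice. Unlike the customary short wash, this can clear detectable class II epitopes as well as class I. Neutralise with plenty of medium, wash and reculture. Fix aliquots at once and over hours to days, so that presentation cannot change during the readout. Plot (stripped − background)/(unstripped − background), where background is the response to reporter-negative cells.

**3. What must be established for macaque cells?**

Support is limited to a few epitopes in human lines, so both stripping and survival need testing. Recognition should begin near zero, cells should stay viable in culture, and added peptide should restore stimulation. A peptide titration should show that the assay is unsaturated.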